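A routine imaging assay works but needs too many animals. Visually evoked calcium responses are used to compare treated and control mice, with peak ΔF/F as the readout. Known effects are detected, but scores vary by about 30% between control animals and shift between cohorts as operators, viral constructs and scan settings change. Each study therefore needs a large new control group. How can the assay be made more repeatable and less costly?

The biggest saving is likely to come from making each mouse its own control, which removes much of the variation due to expression and window quality.

1. Image the same cells before and after treatment. Use a randomised vehicle and drug crossover if the effect washes out, or parallel groups with baseline as a covariate if it does not.
2. Replace peak ΔF/F, which is sensitive to noise and frame rate, with the mean over a fixed response window. Also try contrast at half-maximal response, which depends less on expression but can miss pure gain changes.
3. Fix the construct, dose, expression time, depth, power, frame rate, screen luminance and analysis. A transgenic line removes injection variability.
4. Track running and pupil size, or control anaesthetic depth, because arousal strongly changes visual responses.
5. Keep concurrent controls, blinded and balanced across operators, and share them between treatments. Reduce their number using historical data only once cohorts are stable. If the indicator changes, reset the normal range in healthy mice with your own stimulus and frame rate, since single-spike sensitivity is a poor guide. With gratings at 30 Hz, jGCaMP8f can peak at under half the level of 7f, probably through less build-up and missed peaks, making healthy mice look impaired.

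Start by reanalysing old studies to find the readout that best separates known effects from noise. Then image about six controls three times each. If differences between mice dominate, baselines will help most, whereas large daily swings call for better state control or repeated sessions.

A correlation of 0.7 between baseline and follow-up roughly halves the animals needed. Keep the mouse as the statistical unit.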